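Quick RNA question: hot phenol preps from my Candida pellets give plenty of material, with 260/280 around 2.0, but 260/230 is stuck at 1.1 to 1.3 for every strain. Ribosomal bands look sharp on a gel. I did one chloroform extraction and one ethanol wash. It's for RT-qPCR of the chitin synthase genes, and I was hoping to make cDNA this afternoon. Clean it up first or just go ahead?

I'd go ahead this afternoon. With sharp bands and a 260/280 of 2.0, that 260/230 usually reflects salt or wall carbohydrate, and it predicts RT-qPCR performance poorly. Your high yield lets you dilute the contaminants.

1. Look at the spectrum. A peak shifted from 260 towards 270 nm means residual phenol, which inflates the concentration and is a reason to clean up first.
2. Treat with DNase, since hot phenol preps carry some genomic DNA, then use about 500 ng per 20 µL reaction and include no-RT controls.
3. For one sample per strain, also reverse transcribe a fourfold dilution of the RNA. It should come up about two cycles later, and a clearly smaller gap suggests inhibition. Diluting only the cDNA would miss inhibition of the RT.
4. Dilute the cDNA five to tenfold for qPCR.

If you find phenol or inhibition, put all the samples through an RNA cleanup column, which takes about fifteen minutes. Without columns, repeat the chloroform extraction, precipitate with a tenth volume of 3 M sodium acetate and 2.5 volumes of ethanol, and wash twice with 75% ethanol. Precipitation with 2.5 M lithium chloride is better for stubborn carbohydrate.

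Next time, a second chloroform extraction and a second wash, with a quick spin to remove the last drops, should improve the ratio.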